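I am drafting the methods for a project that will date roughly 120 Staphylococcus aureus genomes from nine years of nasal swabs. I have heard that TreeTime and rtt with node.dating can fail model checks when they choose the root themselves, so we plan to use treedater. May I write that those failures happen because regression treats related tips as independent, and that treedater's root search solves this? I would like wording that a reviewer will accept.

Both claims go too far. Misplaced roots are the established cause, but ignoring shared ancestry is only one possible reason for the misplacement. The implementations or their settings could be responsible. Also, treedater differs in dating algorithm and implementation, so credit the whole package.

Write: "On simulated strict-clock trees from constant-size populations, these pipelines often fail diagnostics because they misplace the root. Supplying the true root removes the excess failures, whereas supplying the true rate does not. We chose treedater, which fails at about chance level or less under those conditions."

Then run and report posterior predictive and residual checks on your own tree.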